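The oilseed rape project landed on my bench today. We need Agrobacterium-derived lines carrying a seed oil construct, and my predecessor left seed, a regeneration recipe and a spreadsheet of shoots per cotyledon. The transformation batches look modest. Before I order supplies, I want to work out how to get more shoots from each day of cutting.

Infection itself can suppress regeneration, and changing only the shoot medium may be too late. I will germinate donors on 50 µM tenoxicam, an immunity dampener, then withdraw it. In Chinese cabbage that can mean roughly a third more shoots, while later dosing seems useless. The evidence is slim and may not carry over to rape, so I will compare germination, co-cultivation and shoot induction dosing separately against solvent, scoring shoots per explant. I will also try higher NAA at fixed cytokinin on infected cotyledons, whose auxin needs may have risen.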